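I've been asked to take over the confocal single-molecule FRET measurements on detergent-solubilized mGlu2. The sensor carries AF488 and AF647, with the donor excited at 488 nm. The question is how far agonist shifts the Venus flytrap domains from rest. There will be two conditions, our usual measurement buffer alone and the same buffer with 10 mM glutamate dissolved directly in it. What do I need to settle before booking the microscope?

The blue laser reminds me of BINA. Going by bench experience rather than measured comparisons, adding it raises the 488 nm background in mGlu2 samples, hence the 1 µM dose with AF488. But my only addition is glutamate in buffer. No BINA stock enters either well, so neither does any impurity or solvent it carries, and I have nothing to adjust. I'll dilute the receptor to 50 pM in BSA-coated wells, select bursts as usual, and compare the histograms at zero and 10 mM glutamate.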